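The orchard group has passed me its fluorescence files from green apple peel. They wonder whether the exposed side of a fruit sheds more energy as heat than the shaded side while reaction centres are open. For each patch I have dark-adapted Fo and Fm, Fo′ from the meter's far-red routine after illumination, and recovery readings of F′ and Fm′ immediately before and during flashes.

I need their meter too. Its far-red may intensify the measuring beam, making Fo′ too high and the peel seem poorly protected. Toggling far-red over inert fluorescent plastic at their settings will give me an on/off factor to divide out of every far-red reading. Peel's photosystem I background is uncertain, so I'll try several subtractions before computing open-centre quenching, (Fo/Fo′ − 1) × Fm/Fo.

Wherever centres have fully reopened, I can also regress Fm/F′ − 1 on Fm/Fm′ − 1, patch by patch. That slope, built from practically simultaneous readings, should reproduce my corrected open-to-closed quenching ratio.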